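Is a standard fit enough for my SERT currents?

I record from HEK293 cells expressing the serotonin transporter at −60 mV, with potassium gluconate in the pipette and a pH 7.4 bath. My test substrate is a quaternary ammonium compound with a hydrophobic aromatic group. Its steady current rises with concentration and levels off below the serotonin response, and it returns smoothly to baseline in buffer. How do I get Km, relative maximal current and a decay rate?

These currents arise as substrate drives transporters around their cycle. Raising the concentration recruits more of them until the response saturates, and removing substrate lets them finish cycling and fall silent.

That reading can fail for lipophilic amines that cross the membrane as neutral bases. They inhibit from inside, then leak out and rebind, producing low maxima and slow tails. Such compounds need a pH 5.5 bath from the start, plus a direct switch into saturating blocker to measure decay.

Your compound, however, is a quaternary ammonium. It is permanently charged and has no neutral base form, so acidification would not reduce its entry. Stay at pH 7.4 and use the ordinary analysis.

1. Apply concentrations spanning the rise and plateau for about 5 seconds each, allowing full recovery between them.

2. Subtract the baseline and divide each steady current by the response to 10 µM serotonin in that cell. Repeat the reference periodically to catch rundown.

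3. Fit I = Imax·C/(Km + C) for each cell, then summarize the parameters across cells. Your lower plateau can be reported as a lower maximal current.

4. Apply five to ten times Km and wash into buffer, completing the exchange within 100 ms. Fit a single exponential, and treat serotonin the same way.

5. Compare the rates. Serotonin typically decays at around 3 s⁻¹, limited by the potassium-dependent return of the transporter. A matching rate says only that release is no slower than that step. A slower one is consistent with slow release or a slow conformational transition.

6. Report the voltage, pH and ionic conditions with your values.

Experience with these kinetic comparisons is mixed across labs, so check your own rig by timing the solution exchange and confirming that serotonin's decay is reproducible.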